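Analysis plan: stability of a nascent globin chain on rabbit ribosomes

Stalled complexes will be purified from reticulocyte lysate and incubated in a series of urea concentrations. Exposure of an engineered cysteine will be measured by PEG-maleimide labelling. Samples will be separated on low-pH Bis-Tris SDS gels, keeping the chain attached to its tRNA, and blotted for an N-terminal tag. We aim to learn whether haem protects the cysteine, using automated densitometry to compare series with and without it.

Densitometry boxes will be placed lane by lane. Despite SDS, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, so fixed boxes could miss signal. This is known from only one protein system, so we will first run both series without PEG-maleimide, digesting part of each sample with RNase A after incubation. If a dip disappears and the digested chains run level at the free-chain position, we will attribute it to the attached tRNA, and not to cleavage or unfolding. Protection by haem will be judged from labelled/(labelled + unlabelled) intensities alone.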